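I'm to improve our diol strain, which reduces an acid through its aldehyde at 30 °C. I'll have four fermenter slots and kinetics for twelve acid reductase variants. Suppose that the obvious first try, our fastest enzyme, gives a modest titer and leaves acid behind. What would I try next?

I'd be driving one step as hard as possible without seeing a milder setting. Yields often crest and fall as side effects grow, so too much can resemble too little. Chemists labelling ketones in natural organic matter get weak labelling from both scant and excessive reagent, for unknown reasons.

My equivalent of dose is reductase activity. Excess aldehyde could damage cells or be oxidized back to acid, so chasing that acid with more speed might cost me diol.

A far slower variant, unremarkable in flasks, can win in a fermenter, though I can't count on it. I'll keep those with normal growth and roughly wild-type flask titer, ignore residual acid, and order them by kinetics. Then I'll run wild type, the best flask producer, the slowest survivor and one in the widest activity gap.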